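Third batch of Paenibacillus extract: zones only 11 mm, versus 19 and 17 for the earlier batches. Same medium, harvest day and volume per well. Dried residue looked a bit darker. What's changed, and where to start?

Most likely this batch contains less active compound, and the darker residue makes me suspect the drying step first. The loss could be severalfold, since zone size tracks the logarithm of concentration.

Start by running all three extracts on one plate, neat and at twofold dilutions to 1:8, with a solvent blank and reference antibiotic. If the old extracts still give 17 to 19 mm, work through these:

1. The extract was overheated or redissolved poorly. Sonicate it in your usual solvent and retest. Next time, dry below 40 °C and stop promptly, or freeze-dry.
2. The culture produced less. The same harvest day can be a different growth stage, and overautoclaved medium could also explain the colour. Compare any pH and OD records, and streak for contaminants or colony variants. Restart from frozen stock and sample daily.
3. Extraction recovered less. Assay any saved broth, spent phase and a methanol extract of the pellet, since Paenibacillus lipopeptides often stay with the cells. Match the earlier extraction pH.

If the old extracts also read low, suspect a heavier lawn or deeper agar, and repeat with a standardised inoculum and measured agar volume.

Failing a clear answer, compare the batches by LC-MS, where new peaks replacing old ones suggest degradation. From now on, freeze 1 mL of supernatant at each harvest to separate culture problems from workup losses.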